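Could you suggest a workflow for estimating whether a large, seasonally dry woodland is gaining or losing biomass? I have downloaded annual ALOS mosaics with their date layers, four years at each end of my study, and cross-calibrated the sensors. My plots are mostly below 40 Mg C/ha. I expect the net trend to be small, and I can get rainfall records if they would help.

Spend your effort on offsets between satellite paths, which can overwhelm a small trend. Rainfall regression may leave them in place, probably partly because of the provider's earlier processing. I would proceed as follows.

1. Pair every early year with every late one, and map annual percentage change in linear power at one hectare.

2. Take a window of 240 km across track by 90 km along, and divide each map into pieces sharing an acquisition interval in days.

3. Calculate each piece's 25th and 75th percentiles, plus the share of its woodland (above 10 Mg C/ha) exceeding the median change of all pairs.

4. Mark pieces in the top or bottom tenth on any measure, comparing across all pairs in the window.

5. Step the window by thirds, dropping areas from a pair when marked in most windows.

6. Weight each year's pixels and dates by the pairs it retains. Convert the two period means to biomass and divide their difference by the weighted interval.

Check that undisturbed sites stay near zero. Report a small trend cautiously, because bias common to an entire period passes through undetected.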